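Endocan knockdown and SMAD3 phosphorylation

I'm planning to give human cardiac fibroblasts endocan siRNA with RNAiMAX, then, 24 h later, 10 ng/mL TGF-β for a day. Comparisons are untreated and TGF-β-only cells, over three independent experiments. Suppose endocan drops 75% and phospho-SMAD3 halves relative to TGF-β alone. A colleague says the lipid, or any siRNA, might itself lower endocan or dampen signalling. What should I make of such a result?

I notice that the knockdown wells differ from the TGF-β-only wells in three ways: they receive lipid, an RNA duplex and a particular sequence. The planned comparisons can't separate these, so I have to ask how much each is likely to contribute.

Could the lipid or any duplex do it all? Transfection can stress primary fibroblasts, and double-stranded RNA can trigger interferon responses that oppose TGF-β. But that would have to remove three quarters of the endocan and half the phospho-SMAD3, two days after transfection. RNAiMAX with roughly 10 nM of a standard short duplex is usually well tolerated, and 10 ng/mL TGF-β is a strong stimulus. I'd expect modest shifts, perhaps 10 to 20% as a rough guess. Generic effects as large as yours would probably come with poor morphology or cell loss, whereas 75% depletion is just what a working siRNA ordinarily delivers.

I give more weight to the particular sequence. Its seed region could repress another transcript, such as a TGF-β receptor, and that can be enough to halve phosphorylation. Nothing you describe points to this, but a scrambled control wouldn't exclude it, because its seed is different.

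So, with healthy cells, I'd read the result as a real knockdown accompanied by a real fall in SMAD3 signalling, provisionally suggesting that endocan supports the response. Your colleague's explanation is unlikely to account for changes that large. Since you're still planning, I'd add non-targeting siRNA plus TGF-β at matched lipid and RNA doses, use that as the reference, and normalise phospho-SMAD3 to total SMAD3. I expect it to sit close to TGF-β alone. Before claiming that endocan itself is responsible, I'd want the same effect from a second, non-overlapping siRNA, or a rescue.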